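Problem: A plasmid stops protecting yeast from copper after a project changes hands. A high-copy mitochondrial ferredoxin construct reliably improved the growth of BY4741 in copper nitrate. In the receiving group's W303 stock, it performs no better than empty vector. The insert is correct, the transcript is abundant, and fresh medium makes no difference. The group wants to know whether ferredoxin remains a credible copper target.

Likely cause: The strains differ in Hap1, which regulates respiratory genes. The modest defect in BY4741 allows the benefit to show, whereas W303 may have enough reserve to make additional protein redundant. Further repeats in W303 are unlikely to settle the question.

Remedy:

1. Return to BY4741 for plasmid tests. Adjust copper so that vector controls are clearly slowed but still dividing.
2. Compare construct and vector, with and without copper, using ln(2)/doubling time from at least three independent runs.
3. Repeat after supplying functional HAP1. Loss of protection indicates background dependence and does not disqualify the target.
4. In W303, lower ferredoxin activity with a partial loss-of-function allele. Look for poor growth at a copper level that hardly affects the parent.
5. Confirm damage by measuring iron-55 loss from the immunoprecipitated protein.

Cautions: Do not weaken the host by stripping antioxidant defenses. Protection disappears without methionine sulfoxide reductases and becomes hypersensitivity without Sod2. Support for the Hap1 effect is limited to ferredoxin with copper, so pilot other stressors in two backgrounds.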